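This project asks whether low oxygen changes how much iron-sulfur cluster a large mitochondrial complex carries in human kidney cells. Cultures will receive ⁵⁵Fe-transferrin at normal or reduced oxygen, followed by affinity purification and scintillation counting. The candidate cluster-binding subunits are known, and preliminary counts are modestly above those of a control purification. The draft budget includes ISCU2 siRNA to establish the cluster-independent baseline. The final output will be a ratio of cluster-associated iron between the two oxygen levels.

Background in an iron pull-down can depend on how much iron the mitochondria contain. ISCU2 depletion provokes a starvation response and mitochondrial iron accumulation, probably producing aggregates that follow the resin. Counts may rise despite cluster loss, making the baseline too high and the final ratio meaningless. We will therefore obtain the baseline by depleting the ligating subunits.

**Design.** The bait will be a non-ligating subunit. An unrelated mitochondria-targeted protein with the same tag will report background. At each oxygen level, cells will receive either control siRNA or siRNAs covering every cluster in the particle. Transfections will fall on days zero and three, with labeling from day three, bait induction on day four, and harvest on day six.

**Acceptance.** Lysate ⁵⁵Fe per milligram must be similar across the conditions being compared. This includes the two oxygen levels, since hypoxia can itself alter iron uptake. If they differ, we will not interpret the ratio as a change in cluster content.

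**Calculation.** We define R as resin counts divided by input protein. Control-siRNA R must exceed background, and subunit depletion must move it toward background. For each oxygen level, S = R(control siRNA) − R(subunit siRNAs). We will report S(low oxygen)/S(normal oxygen), with uncertainty from independent cultures.

**Interpretation.** Bait and partner blots will reveal whether differences reflect recovery or assembly. RNAi-resistant wild-type and cysteine-substituted subunits will be tested for function and assembly, and mutant failure will count only with confirmed expression and wild-type rescue. We will make no claim about cluster type without spectroscopy or a structure.

**Pilot.** This approach rests on little replication, and results elsewhere are mixed. We will first measure lysate iron and control-resin counts under both ISCU2 and subunit depletion. We will not try to salvage an inflated ISCU2 baseline by subtraction, as that correction is unvalidated.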